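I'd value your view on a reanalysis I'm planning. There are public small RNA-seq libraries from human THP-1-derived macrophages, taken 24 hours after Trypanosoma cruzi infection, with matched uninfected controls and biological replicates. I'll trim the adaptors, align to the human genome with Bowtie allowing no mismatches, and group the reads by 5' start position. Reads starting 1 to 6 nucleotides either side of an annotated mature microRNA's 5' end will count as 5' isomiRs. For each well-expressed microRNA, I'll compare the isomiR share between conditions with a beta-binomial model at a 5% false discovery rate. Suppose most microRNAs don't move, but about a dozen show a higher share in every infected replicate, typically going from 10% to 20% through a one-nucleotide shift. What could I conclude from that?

If this result turned out to be wrong despite agreeing replicates, I would look for something that accompanies infection and changes which reads get counted. Matched controls would not reveal that.

My first thought is degradation, since infected cultures may contain more damaged cells. To explain the result, decay would have to generate an extra tenth or so of the reads for a dozen abundant microRNAs, at one position each, while sparing most others. Nonspecific decay should give ladders of starts and shortened reads across many microRNAs, and Argonaute shields the mature 5' end. A selective one-nucleotide shift fits that poorly.

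Next I wonder about foreign reads, because the libraries contain parasite RNA and I am aligning only to human. But a parasite fragment would need to match about 22 bases perfectly, starting just beside a human microRNA's 5' end. T. cruzi lacks the canonical microRNA machinery, and a dozen such coincidences are very unlikely. Very short reads and closely related human family members are more ambiguous, but I can readily inspect those among the hits.

Finally, allowing no mismatches discards most reads with untemplated 3' tails. If infection promoted tailing of the canonical form, the isomiR share could rise through the denominator. Moving from 10% to 20% would require selectively losing more than half of the canonical reads while sparing the shifted ones. That is a large and oddly specific effect, so I think it unlikely, and realigning with 3' clipping would expose it.

I would conclude that infection is associated with a real, selective increase in the relative abundance of 5' isomiRs for about a dozen microRNAs in these cells at 24 hours. The shift changes the seed, so these are reasonable candidates for altered targeting. The shares alone would not distinguish altered Drosha or Dicer cleavage from differences in loading or stability, or demonstrate an effect on targets.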